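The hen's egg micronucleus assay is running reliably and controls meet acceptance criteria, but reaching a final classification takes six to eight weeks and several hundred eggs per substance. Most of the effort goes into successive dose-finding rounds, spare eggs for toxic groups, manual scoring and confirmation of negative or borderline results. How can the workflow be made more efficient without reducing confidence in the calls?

I would start by merging the dose-finding rounds and automating the scoring, since neither reduces the evidence behind a call.

Check solubility first, then run one wide range-finder with six to eight half-log doses and three eggs each, up to the solubility limit or 100 mg per egg. Carry five closer doses into the main study, so losing the top group doesn't force a repeat. Allocate spares by expected survival: to obtain six scorable eggs, start with about eight for controls and low doses, and 15 to 18 only near the toxic limit.

Make smears from every group, but initially score only the controls and three highest valid doses. Image analysis with human review of flagged cells should save the most labour, once validated against archived slides that include weak positives. Without a scanner, score controls first to catch invalid runs early. Keep 1,000 cells per egg and blind coding.

Retain confirmation of negatives, but book the eggs in advance so the repeat follows immediately. If toxicity capped a day 8 negative below 1 mg per egg, make that repeat a single day 9 dose with fresh range-finding, still sampling on day 11, since older embryos may tolerate enough to reveal a missed genotoxin. For borderline results, score another 1,000 cells per egg across all groups under a predefined rule, then repeat with tighter spacing if needed.

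Before switching, replay completed studies under the new rules to check that the calls hold. Four to five weeks is a reasonable target.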